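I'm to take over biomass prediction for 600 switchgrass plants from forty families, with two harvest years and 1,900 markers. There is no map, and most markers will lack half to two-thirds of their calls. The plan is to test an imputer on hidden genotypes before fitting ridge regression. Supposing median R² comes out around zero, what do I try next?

My first impulse would be to use means, or throw out the gappy markers. But I'd be condemning a whole collection because each member is weak, and a sum over many weak clues can be informative.

Ridge regression effectively works from resemblance across all 1,900 markers. Poorly imputed calls probably retain some family resemblance, perhaps even in errors that siblings share. Means would blur it, and strict filtering would discard real calls too. Either retreat could leave me ranking plants less accurately while believing I'd lost nothing.

In cereals, near-zero recovery doesn't rule out better prediction, and the margin over means tends to be widest with the most gaps. For switchgrass that's only a suspicion, so my next move is to test it on biomass. I'll keep markers up to about 70% missing and run random forest imputation on all the plants together, with no phenotypes and no rounding. Then I'll put that matrix, a mean-filled one and a strictly filtered one through identical, repeated folds, check within families too, and keep the best predictor.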